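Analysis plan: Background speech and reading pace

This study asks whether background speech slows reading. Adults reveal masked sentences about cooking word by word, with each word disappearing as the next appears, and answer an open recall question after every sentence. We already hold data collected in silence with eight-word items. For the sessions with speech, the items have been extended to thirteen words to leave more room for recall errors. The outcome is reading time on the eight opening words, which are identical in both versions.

The primary comparison will use thirteen-word items only, with new participants randomized to speech or silence. The existing data will not serve as the control. Extending sentences can shorten times on identical earlier words by around a quarter, despite a recall test on every trial. A real slowdown from speech could therefore vanish or look like a benefit.

Because the evidence on length comes from nonrandomized comparisons, a third randomized arm will read the eight-word items in silence. All arms will share trial counts, fillers and probe proportions.

For the two thirteen-word arms, we will fit `log(RT) ~ speech * trial + (1 | participant) + (1 | item)` to the opening words, adding supported random slopes. Trial will be standardized, with silence coded −0.5 and speech +0.5. For the two silent arms, length will replace speech, with short coded −0.5 and long +0.5. Each condition coefficient b will be reported as 100 × (exp(b) − 1) percent.

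Times will not be residualized within participants, which would erase differences between arms. We will repeat the length analysis without word eight to exclude sentence-final wrap-up.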